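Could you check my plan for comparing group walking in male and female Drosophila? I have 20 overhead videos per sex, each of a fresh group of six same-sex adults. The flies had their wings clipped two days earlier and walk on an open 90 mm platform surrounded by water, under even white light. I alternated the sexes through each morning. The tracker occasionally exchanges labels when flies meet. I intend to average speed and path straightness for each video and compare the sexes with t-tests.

Your flies walk on an open platform, with nothing above their backs. In covered arenas, a lid lowered to about 2 mm still permits walking but alters it, more so in females, probably because they are larger. Confinement can then pass for a sex difference, which is why one would specify 3 mm there. You have no ceiling, so there is no height to pilot and no reason to film again. Go ahead as planned.

1. Check the tracks for lost flies and for reflections from the water. Confirm that all six flies stayed on the platform, because the number of encounters affects turning.

2. Calculate each track's speed and straightness, using the same recording period and definitions for both sexes. For straightness, divide net displacement by distance walked within short, fixed windows of movement.

3. Average over the six flies in each video. This gives 20 independent observations per sex, since flies sharing a platform influence one another.

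4. Correct identities by hand in a few videos of each sex, and compare the averages before and after. They should agree closely, because an exchanged label only moves data between flies that enter the same average.

5. Plot occupancy against distance from the rim. If there is a peak at the edge, put a boundary where it ends and report edge and centre separately, alongside the overall values.

6. Inspect the video averages for strong skew or outliers, then run Welch's t-test for each metric. Report the differences with confidence intervals, and adjust for the number of tests.

You can read a clear result as a sex difference in the walking of wing-clipped flies under these conditions.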